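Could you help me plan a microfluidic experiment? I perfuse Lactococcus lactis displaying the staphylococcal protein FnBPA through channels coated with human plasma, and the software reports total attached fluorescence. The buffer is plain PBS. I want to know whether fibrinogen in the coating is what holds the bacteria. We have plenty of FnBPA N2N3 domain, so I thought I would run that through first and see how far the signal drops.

Make ClfA N2N3 your main competitor, since it binds the same end of the fibrinogen gamma chain. FnBPA helps bacteria stick to each other in biofilms, so its domain might occupy fibrinogen and then capture passing cells through their FnBPA. Fluorescence could stay level even with the fibrinogen covered. Plain PBS is no guarantee against this.

1. Split plasma from at least three donors across four treatments: buffer, ClfA domain, FnBPA domain and a ClfA variant that cannot bind fibrinogen.
2. Start with 6 µM protein for 40 minutes at room temperature, then flush.
3. Perfuse bacteria at identical shear, using empty-vector cells to establish background.
4. Express each signal as a percentage of that donor's buffer channel.
5. Take micrographs and score the fraction of bacteria in clusters, because total fluorescence hides them.

A drop with ClfA but not its inactive variant supports a role for fibrinogen, even if the FnBPA channel stays bright and fills with clusters. Bridging is unproven, so check whether immobilised FnBPA domain alone captures your strain while letting empty-vector cells pass.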